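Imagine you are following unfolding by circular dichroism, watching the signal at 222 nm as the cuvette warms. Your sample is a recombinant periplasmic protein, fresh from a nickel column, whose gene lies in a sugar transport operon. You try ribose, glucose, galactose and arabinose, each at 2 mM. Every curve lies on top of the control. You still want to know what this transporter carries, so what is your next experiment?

Try those very sugars again, after dialysing through four vigorously stirred baths. These proteins can bring a metabolite along from the host, and a sugar that did nothing can raise the midpoint by some ten degrees once the protein is stripped. You may object that, at equilibrium, extra sugar should stabilise even a loaded protein. That is the prediction, but trusting it can cost you the ligand. Recovery is documented for only a few proteins, and its cause is inferred, so compare your own curves before and after. Until then, cross nothing off.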